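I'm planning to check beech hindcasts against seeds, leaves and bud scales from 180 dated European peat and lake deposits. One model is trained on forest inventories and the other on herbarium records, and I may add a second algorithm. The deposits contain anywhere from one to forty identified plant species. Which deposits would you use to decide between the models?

Begin with all 180, and then thin them progressively by richness. Going straight to the richest deposits is no assurance of better discrimination. In hartebeest hindcasts tested on Holocene African bones, it lowers specificity, the true skill statistic (TSS) and AUC, although training-data differences survive. Plant remains are untested, so plan for a possible decline.

Choose thresholds that maximise modern sensitivity plus specificity, project the models, and leave those predictions alone. Place each record in every time slice its age range touches. Calculate sensitivity, specificity, TSS, AUC and precision, then repeat at minimums of, say, two, four, six and eight species. Note the remaining deposits and beech prevalence each time, as higher prevalence can lift precision by itself.

For a preview, look at deposits without beech. Expect specificity to fall if rich ones are more often predicted suitable than poor ones, and otherwise to hold or improve.

Whether algorithm rankings are equally stable is unsettled, so tabulate that comparison separately. Report all cutoffs beside the unfiltered scores, and prefer inventories or herbaria only where the advantage lasts through the series.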